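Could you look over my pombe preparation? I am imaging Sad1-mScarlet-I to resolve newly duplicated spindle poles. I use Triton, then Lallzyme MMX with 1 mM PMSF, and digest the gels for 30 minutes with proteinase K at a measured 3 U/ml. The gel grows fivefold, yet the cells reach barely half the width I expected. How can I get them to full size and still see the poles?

Repeat the preparation without PMSF. At such a low proteinase K dose, you appear to need Lallzyme's own weak protease activity to finish loosening the cells, and extra proteinase K could cost you signal. Guard the mScarlet-I by skipping Triton before wall removal and casting the gel with 0.05% fresh glutathione, which limits radical damage. Leave the final digestion unchanged. This explanation is not firmly established, so carry along a sample that differs only in receiving PMSF, and check whether omitting it brings cell and nuclear widths to about five times normal.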